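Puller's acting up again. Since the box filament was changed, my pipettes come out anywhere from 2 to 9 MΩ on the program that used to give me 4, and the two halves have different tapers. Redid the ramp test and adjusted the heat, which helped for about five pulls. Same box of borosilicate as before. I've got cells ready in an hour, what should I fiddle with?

My best bet is that the new filament is off center or misshapen, since unequal tapers mean uneven heating or pulling. With the puller off and cool, clamp in a capillary and check that it runs through the middle of the box, with the box square and directly over the air jet, about 2 to 3 mm above it. Snug up both filament screws too, because a loose contact would explain the wandering resistance. Then repeat the ramp test and start with heat at about the ramp value.

Five good pulls also suggests that the jaws are warming up. Let it cool for ten minutes, then pull a few pairs two minutes apart, noting the loop count. If they become consistent, just keep that spacing. If the same side is always longer, nudge the filament along the glass axis until the halves match.

If the loop count alternates, your program is on a boundary. Find the range of velocities that gives your usual count and use the middle. Should the scatter persist, check that both carriages slide freely and the desiccant is fresh.

Give this twenty minutes, then pull a big batch, sort the tips under the microscope and use those that read 3 to 5 MΩ. A warped filament needs replacing, but that can wait until after today's cells.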